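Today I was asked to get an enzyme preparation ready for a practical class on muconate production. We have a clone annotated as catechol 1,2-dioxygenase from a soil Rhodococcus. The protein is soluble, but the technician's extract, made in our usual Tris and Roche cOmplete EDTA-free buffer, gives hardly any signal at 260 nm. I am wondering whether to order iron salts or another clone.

I will check our buffer before ordering anything. That inhibitor blend can strip a yeast catechol 1,2-dioxygenase of nearly all activity. One yeast enzyme cannot predict how this bacterial protein behaves, but finding out is cheap.

I will break freshly harvested cells cold, half with the blend and half without, and measure straight away, since freezing or storage could also hide activity. I will then spike some untreated extract, reproducing the technician's dose and timing. If it works until spiked, the clone is good and the blend leaves our recipe.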